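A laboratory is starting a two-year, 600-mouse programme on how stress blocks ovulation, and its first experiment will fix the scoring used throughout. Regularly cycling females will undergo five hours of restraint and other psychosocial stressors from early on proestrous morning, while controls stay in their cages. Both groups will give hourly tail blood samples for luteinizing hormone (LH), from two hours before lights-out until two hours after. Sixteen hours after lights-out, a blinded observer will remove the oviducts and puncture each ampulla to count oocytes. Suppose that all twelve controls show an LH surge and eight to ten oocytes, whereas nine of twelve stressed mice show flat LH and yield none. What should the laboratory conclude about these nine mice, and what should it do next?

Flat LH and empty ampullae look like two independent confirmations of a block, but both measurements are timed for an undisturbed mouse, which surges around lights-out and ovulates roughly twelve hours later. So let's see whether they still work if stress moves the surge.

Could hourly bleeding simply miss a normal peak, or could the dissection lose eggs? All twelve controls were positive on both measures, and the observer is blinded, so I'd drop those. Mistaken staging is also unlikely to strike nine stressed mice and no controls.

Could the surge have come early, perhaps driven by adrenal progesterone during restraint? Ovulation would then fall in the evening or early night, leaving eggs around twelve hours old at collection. By then they might have shed their cumulus and passed into the isthmus, where puncturing the ampulla would not release them. The controls cannot reassure me here, because they only show that the method finds recently ovulated eggs. Nor do nine zeros imply a single cause. A mouse whose eggs had moved on, one that would ovulate tomorrow and one that had lost the cycle would all give the same count, and all could have flat evening LH.

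I can't tell from these data whether any ovulated early, and progesterone is only a guess at a trigger. But even one or two among nine would mean calling ovulating mice blocked throughout the programme. For now, I'd report no surge in the sampled window and no oocytes in the ampullae, leaving early, delayed and blocked ovulation open.

Before scaling up, I'd repeat the experiment with the same collection time and open the entire oviduct with fine needles whenever the ampulla is empty, noting where each egg lies. Ampullary eggs would indicate roughly normal timing, and eggs further down would suggest early ovulation. Finding none on either side would mean only that no ovulation was detected by that morning. If the original ovaries were kept, I'd also examine them for fresh corpora lutea.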